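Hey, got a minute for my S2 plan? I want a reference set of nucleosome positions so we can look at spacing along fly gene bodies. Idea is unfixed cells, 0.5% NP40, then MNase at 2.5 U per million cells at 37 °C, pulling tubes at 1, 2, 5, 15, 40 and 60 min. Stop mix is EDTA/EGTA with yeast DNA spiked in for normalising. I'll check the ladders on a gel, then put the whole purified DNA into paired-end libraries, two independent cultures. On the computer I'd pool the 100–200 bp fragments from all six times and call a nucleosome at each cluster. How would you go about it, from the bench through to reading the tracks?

Let's start at the bench. We permeabilise on ice with protease inhibitors, supply about 1–2 mM calcium for the MNase, and stop each tube promptly. We add equal yeast DNA per cell, already fragmented to nucleosome size so that it enters the libraries. After RNase, proteinase K and purification, we should see long ladders collapsing towards mononucleosomes. We barcode each time separately.

What could mislead us? MNase releases AT-rich and accessible nucleosomes early, then destroys them, so any single time gives a biased set. Pooling our series largely covers that. Digestion changes peak heights much more than centres, and we can check that early and late centres agree.

Could unfixed nucleosomes slide? With ATP diluted away and salt kept moderate, movement should be small against a repeat of roughly 175–200 bp. The same early-versus-late comparison would reveal drift.

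And is every protected fragment a nucleosome? Other complexes can protect 100–200 bp, particularly in light digests at promoters and insulators. Along gene bodies, though, nucleosomes overwhelmingly dominate, so these would barely affect spacing. We simply flag isolated, early-only peaks at regulatory sites as unconfirmed.

So we go ahead as planned. We align to fly and yeast, plot fragment midpoints, pool so that no library dominates, and keep centres reproduced in both cultures. Then we align active genes on their +1 nucleosome and measure spacing from successive peaks or autocorrelation. We should see regular arrays fading downstream, with weaker phasing at silent genes, and we avoid reading pooled peak height as absolute occupancy.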